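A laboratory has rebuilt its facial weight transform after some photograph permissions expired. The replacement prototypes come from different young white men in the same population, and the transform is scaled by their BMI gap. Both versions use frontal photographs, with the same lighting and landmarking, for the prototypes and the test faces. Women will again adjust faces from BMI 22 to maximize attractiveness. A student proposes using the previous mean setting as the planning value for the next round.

A hasty correction for the new stimuli would put the forecast too high and could wrongly remove the expected slimming.

Question 1. When does an earlier optimum need a substantial correction?

Answer. It can need one when the presentation format changes. Young men's faces displayed as 3D models in front and half-profile views tend to be set roughly one and a half BMI units above frontal photographs. That estimate has narrow support, and it can be checked by having the same raters adjust both formats.

Question 2. Has such a change occurred here?

Answer. No, it has not. Observers see frontal photographs in both versions. The men contributing to the prototypes have changed, but with a properly scaled transform from a similar population, that usually has very little effect on the preferred weight.

Question 3. What planning value should the student use?

Answer. The student should use the previous mean, as proposed, with its usual sampling uncertainty. No offset or extra format comparison is needed, and the forecast applies to attractiveness judged from frontal photographs.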